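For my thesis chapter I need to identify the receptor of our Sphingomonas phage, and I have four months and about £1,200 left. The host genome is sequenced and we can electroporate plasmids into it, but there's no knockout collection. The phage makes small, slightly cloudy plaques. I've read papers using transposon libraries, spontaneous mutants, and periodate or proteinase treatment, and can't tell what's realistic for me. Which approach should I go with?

Go with spontaneous resistant mutants and sequencing, which fits your budget and needs no library.

1. Check that the phage clears a broth culture, or sensitive survivors will swamp your mutants. If clearing is poor, try minimal medium, since receptor levels can vary with medium. This doesn't help every phage, so compare growth curves with and without phage, and use whichever medium clears best throughout.
2. Plate about 10^8 cells from each of ten independent cultures with tenfold excess phage.
3. Restreak survivors twice and confirm resistance by titration. Cloudy plaques could mean a temperate phage, so exclude lysogens by PCR or by checking for phage release.
4. Sequence six to eight independent mutants plus the parent, at roughly £70 to £100 each, favouring those that adsorb poorly.
5. Complement genes hit repeatedly, looking for restored plaquing and adsorption. Start by month three.

Meanwhile, periodate and proteinase K adsorption assays cheaply suggest carbohydrate or protein, though they won't name the receptor. Sphingomonas has glycosphingolipids instead of LPS, so interpret accordingly. If lysogens dominate, select with a clear-plaque phage variant, keeping transposon mutagenesis as your fallback.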